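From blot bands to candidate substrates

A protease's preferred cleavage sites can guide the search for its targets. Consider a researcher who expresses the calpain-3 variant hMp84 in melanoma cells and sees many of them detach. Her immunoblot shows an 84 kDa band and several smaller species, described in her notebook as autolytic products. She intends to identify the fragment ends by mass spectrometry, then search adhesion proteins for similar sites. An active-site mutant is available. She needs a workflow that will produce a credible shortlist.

The search is useful only if hMp84 made the cuts. Muscle calpain-3 autolyzes rapidly, but a splice variant in another cell type may be processed quite differently. In melanoma cells, both hMp84 and its active-site mutant should be expected to give substantial full-length protein and similar fragments, including one near 60 kDa. Mapping these could reveal the preferences of an unrelated enzyme. The evidence is limited to qualitative overexpression blots, with no other protease identified, so the origin of each band must be tested.

1. Trace the label "autolytic" to its source. Accept it only if an inactive mutant of this isoform was examined in this cell type.

2. Express empty vector, wild type and mutant in parallel. Sample at about 24 hours and at matched later times. Collect floating and attached cells separately, because wild-type protein may eventually persist only among the floating cells.

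3. Lyse a duplicate of each sample directly in denaturing buffer. Disregard fragments that appear only after gentler extraction.

4. On unsaturated replicate blots, calculate the cleaved fraction: fragment signal divided by fragment plus full-length signal. An unchanged value in the mutant points to other proteases, since the mutation leaves their target sites in place. A partial drop suggests both routes. Inspect individual bands as well.

5. Verify that the constructs differ in activity, preferably with a known substrate. Similar banding does not show that the mutation failed, and the fragmented mutant normally causes little detachment.

6. Prioritize for mapping any fragments that vanish in the mutant. These depend on hMp84 activity, although direct cleavage still needs confirmation, because hMp84 could activate a second enzyme.

There may be no such fragments. In that event, build the shortlist by comparing cellular proteins in the wild-type and mutant cultures, selecting those cleaved only with the wild type, ideally before extensive detachment. Then test each candidate for direct cleavage.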